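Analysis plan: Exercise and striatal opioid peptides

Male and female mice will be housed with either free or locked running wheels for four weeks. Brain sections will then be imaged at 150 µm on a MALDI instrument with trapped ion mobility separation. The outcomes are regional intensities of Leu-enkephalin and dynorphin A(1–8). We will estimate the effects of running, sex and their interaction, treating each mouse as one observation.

Every brain will be heat-stabilized before it is frozen. Conductive heating at 95 °C will begin at a fixed delay, at most one minute after decapitation, and continue until the core is heated. Storage at −80 °C will follow.

Rapid freezing alone is inadequate because it suspends peptidases without destroying them, so group differences could reflect postmortem cleavage. Ion mobility cannot reverse that loss. We anticipate severalfold higher intensities for many intact peptides, with tissue distortion tolerable at our resolution. Since the gain on this platform is uncertain, we will first check it against frozen-only brains.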